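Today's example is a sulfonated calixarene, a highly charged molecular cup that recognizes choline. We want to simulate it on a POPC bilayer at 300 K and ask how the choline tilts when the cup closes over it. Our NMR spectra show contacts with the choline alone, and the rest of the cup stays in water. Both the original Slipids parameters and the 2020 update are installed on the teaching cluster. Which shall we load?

Load the update, because it describes headgroup order better. You would hesitate if your molecule settled near the esters. The update worsens sn-1 chain order and puts both esters at one depth, although sn-1 should lie deeper, and the area per lipid gives no warning. For such a molecule you would check upper-chain order and ester depths, expecting to prefer the original. But our cup touches only choline, so we measure nothing against the esters. We confirm headgroup order against NMR, as we normally would, and go on to calculate the tilt.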